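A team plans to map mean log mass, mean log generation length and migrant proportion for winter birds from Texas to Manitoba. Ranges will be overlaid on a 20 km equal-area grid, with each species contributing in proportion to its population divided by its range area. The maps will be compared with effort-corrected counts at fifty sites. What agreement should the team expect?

Distorted cell sizes are a natural concern over so many degrees of latitude, but the equal-area grid disposes of that.

More consequential is the use of a global ratio to apportion local influence. Very unequal weights make a mean depend on a handful of entries, and inaccurate ones pick the wrong handful. If true frequency has little connection with the values, nothing is gained in exchange.

This is probably what happens with winter birds, whose local abundance is almost independent of mass and generation length. The team should expect weak agreement, with most variation among sites unexplained. As a separate empirical matter, such maps flatten gradients and underestimate high values, so readers may think communities more uniform than they are.

The better starting point is a weight of 1/S for each of the S species in a cell, which usually tracks count-weighted values as well or better. Even then the fit will be modest, and mapped gradients may be less than half as steep as observed ones. The team should build both versions from identical species sets and regress mapped on observed values for each metric. It should report R² and slope together, because population weights can improve the slope for mass while worsening the fit, and retain those weights only where validation justifies them.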